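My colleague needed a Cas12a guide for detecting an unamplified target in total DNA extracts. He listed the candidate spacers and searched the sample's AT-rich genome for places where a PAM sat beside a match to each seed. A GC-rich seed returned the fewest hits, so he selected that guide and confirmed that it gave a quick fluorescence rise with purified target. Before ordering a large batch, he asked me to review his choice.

His search cannot settle the choice. Those hits are decoys that detain the enzyme, and guides with equal numbers of them can be slowed by severalfold different amounts. His GC-rich seed may linger longer at each one. He should rerank candidates by the eight guide bases next to the PAM, preferring roughly five or more purines and then low GC content. Pyrimidine-rich seeds, particularly uracil-rich ones, usually fare worst. Because this trend has exceptions, he should test the leaders with background DNA present and buy whichever reaches half its plateau fluorescence first.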